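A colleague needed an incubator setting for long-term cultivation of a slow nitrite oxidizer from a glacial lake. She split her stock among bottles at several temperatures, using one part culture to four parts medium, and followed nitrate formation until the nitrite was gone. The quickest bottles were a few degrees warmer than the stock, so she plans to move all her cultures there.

That choice could put every culture at a temperature it cannot sustain. Her bottles allowed only about two doublings, and a cold-adapted organism can start fast in warmth, then slow through the second transfer and beyond. She should carry the winner, its neighbors and a stock-temperature control through at least three identical passages, then choose the fastest temperature whose rate holds steady relative to the control. Any cold-end measurements may need a year. Evidence for this decline is thin and comes from another nitrifier, so her own passages must decide.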